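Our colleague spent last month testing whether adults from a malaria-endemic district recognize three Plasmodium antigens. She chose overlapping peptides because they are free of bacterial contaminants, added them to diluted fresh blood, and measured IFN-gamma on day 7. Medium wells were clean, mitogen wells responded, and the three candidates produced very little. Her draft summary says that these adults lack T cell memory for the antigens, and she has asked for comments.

The work was careful, but the conclusion does not follow. In week-long whole blood culture, short peptides are probably digested before they can keep dividing T cells stimulated. A recognized antigen can then look just like an unrecognized one, and a healthy mitogen response does not distinguish them.

She should repeat the experiment with recombinant proteins at 5 µg/mL in 1:10 blood, holding endotoxin below roughly 0.1 EU/mL. She needs a known recall antigen in protein form and an irrelevant protein purified the same way. Each donor's background should be subtracted, and unexposed adults should define the positive threshold, because proteins can bring false signals of their own. Her pools remain useful for overnight ELISpot or isolated mononuclear cells.

This effect is not firmly established, and reports from different labs disagree. She can first check it by running the recall antigen as peptides and protein, overnight and for seven days, in sensitized and unexposed people. An overnight-only peptide response would implicate the format. Meanwhile, all three candidates should stay under consideration.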